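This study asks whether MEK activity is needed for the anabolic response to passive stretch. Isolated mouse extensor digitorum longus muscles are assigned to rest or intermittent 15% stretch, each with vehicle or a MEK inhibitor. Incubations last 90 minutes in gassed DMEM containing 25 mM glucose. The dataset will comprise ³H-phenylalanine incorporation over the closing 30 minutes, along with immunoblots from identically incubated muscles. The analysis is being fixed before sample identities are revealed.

**Incubation conditions.** A flat synthesis result would be ambiguous in supplemented Krebs-Henseleit buffer, which can mask the translational effect of stretch while leaving phosphorylation responsive. Both endpoints here come from high-glucose DMEM, so no change of medium is needed and a conventional factorial analysis applies.

**Primary outcome.** Synthesis will equal A/(B × 0.5 h), where A denotes cpm per mg protein and B denotes medium cpm per nmol phenylalanine. The model will include stretch, drug and their interaction, accounting for muscles that share a donor. We will first estimate the stretch effect under vehicle.

**Inhibitor contrast.** Drug-treated stretched muscles will be compared with drug-treated resting muscles. MEK inhibition lowers basal p70S6K phosphorylation, so comparison with vehicle controls could make a shifted baseline look like blockade. The interaction and its 95% confidence interval will indicate whether the drug alters the response.

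**Secondary outcomes.** The same model will be applied to p70S6K Thr389 and 4E-BP1 Ser64. Total 4E-BP1 will be tabulated on its own, because its decline would exaggerate normalized phosphorylation.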